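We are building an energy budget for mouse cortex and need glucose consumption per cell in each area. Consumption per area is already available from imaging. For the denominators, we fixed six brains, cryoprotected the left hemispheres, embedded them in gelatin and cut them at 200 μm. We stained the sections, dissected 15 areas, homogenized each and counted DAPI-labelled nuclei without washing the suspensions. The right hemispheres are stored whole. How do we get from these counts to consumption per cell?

First correct the denominators, because a count describes only the nuclei that reached the suspension.

Let area i contain N_i cells, of which a fraction r survives sectioning, trimming and transfer. The observed count is c_i = r × N_i. Dividing the area's consumption Q_i by c_i therefore inflates the answer by 1/r. In this kind of preparation, counts can fall about 25-30% short with no washes and no visible loss, making consumption per cell roughly 40% too high.

Replicate aliquots cannot reveal r, since they share the same loss. Blade geometry explains only a few percent, and the rest probably accumulates over many small handling steps.

Summing over areas gives Σc_i = r × ΣN_i. If the hemispheres are symmetric, the unsectioned side's total T estimates ΣN_i, so 1/r = T/Σc_i. The procedure follows from this.

1. Dissect each right cortex whole, matching the left side's outer boundaries and treatment of white matter. Any mismatch would be read as loss.
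2. Homogenize it in a known volume and count nuclei to obtain T.
3. Calculate F = T/Σc_i for each mouse.
4. Calculate consumption per cell as Q_i/(F × c_i), and only then average across mice.
5. Check that F is similar among mice and that T agrees with independent counts of identically defined cortex. Report raw counts and factors too.

Corrected sums equal T by construction, so that match proves nothing. The derivation also assumes one r for all areas and cell types, so it leaves ratios between areas unchanged and cannot repair selective loss.

If the stored hemispheres prove unusable, take F as about 1.4 and label the results as estimates using a borrowed factor. Evidence for that value is thin, so carry at least 1.25-1.6 through the budget until you can calibrate on paired hemispheres.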